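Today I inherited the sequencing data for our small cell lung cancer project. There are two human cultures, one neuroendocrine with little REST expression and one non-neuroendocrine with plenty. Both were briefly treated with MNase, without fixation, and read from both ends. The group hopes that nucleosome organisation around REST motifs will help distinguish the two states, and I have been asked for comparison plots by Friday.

Binding probably differs between these cultures, which makes my choice of fragment lengths the main decision. A REST-bound site can give pieces around 122–137 bp. If I accept everything from 130 to 200 bp, I might report an extra nucleosome that is really the REST complex.

I will therefore make two tracks, one for those short pieces and one for linker-bearing flanking nucleosomes at 162–188 bp. Losing 138–161 bp hurts, since it includes 147 bp, but the central population can spill into it.

Other groups have reached conflicting results, so I need to see this here. I will draw length versus midpoint position for the REST-rich culture and move my nucleosome cutoff above the central cluster. A whole-genome histogram would bury these few sites.

Provided digestion is comparable, both cultures get identical windows, 10 bp midpoint bins, three-bin smoothing and division by the regional average. I will define clusters from the REST-rich central signal and reuse them for both.

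Friday's plots will label the central particle as unidentified. Going further needs REST ChIP in each culture and H3 ChIP after mild and stronger digestion.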